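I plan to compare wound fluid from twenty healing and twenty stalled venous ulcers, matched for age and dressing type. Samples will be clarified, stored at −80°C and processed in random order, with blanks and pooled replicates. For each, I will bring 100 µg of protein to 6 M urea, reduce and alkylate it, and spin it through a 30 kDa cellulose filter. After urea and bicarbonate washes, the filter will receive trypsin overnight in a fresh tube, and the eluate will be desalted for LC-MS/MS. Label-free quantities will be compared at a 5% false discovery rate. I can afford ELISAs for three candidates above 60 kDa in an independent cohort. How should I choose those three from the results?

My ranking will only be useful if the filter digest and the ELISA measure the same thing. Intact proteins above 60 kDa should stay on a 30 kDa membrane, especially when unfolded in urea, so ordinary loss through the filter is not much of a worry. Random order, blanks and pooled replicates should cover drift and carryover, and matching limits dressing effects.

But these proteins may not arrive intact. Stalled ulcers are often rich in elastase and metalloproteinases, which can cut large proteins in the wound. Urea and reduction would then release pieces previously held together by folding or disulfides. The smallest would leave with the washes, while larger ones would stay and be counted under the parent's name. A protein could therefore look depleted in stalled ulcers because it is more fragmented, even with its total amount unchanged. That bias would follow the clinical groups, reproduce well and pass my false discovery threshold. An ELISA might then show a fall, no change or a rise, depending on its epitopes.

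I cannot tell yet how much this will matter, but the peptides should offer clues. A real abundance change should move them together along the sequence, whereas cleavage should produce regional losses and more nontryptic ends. Does my choice depend on recovering anything that passes through the filter? My candidates are large proteins, which stay on the membrane along with their larger fragments until trypsin releases the peptides I measure. Small peptides already in the fluid are meant to leave with the washes, so their recovery is beside the point. Extensive degradation could still resemble a uniform fall, but the ELISAs will examine unfiltered fluid from new patients, and that is already a test of whether a difference survives without the filter.

I will run the preparation as planned. Among proteins above 60 kDa that pass the 5% false discovery rate, I will keep those quantified by several unique peptides in most patients, stable in the pooled replicates and negligible in the blanks. As a precaution that costs no sample, I will check that each candidate's peptides move together along its sequence. The three with the largest consistent effects and a well-validated ELISA will go forward to the independent cohort.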